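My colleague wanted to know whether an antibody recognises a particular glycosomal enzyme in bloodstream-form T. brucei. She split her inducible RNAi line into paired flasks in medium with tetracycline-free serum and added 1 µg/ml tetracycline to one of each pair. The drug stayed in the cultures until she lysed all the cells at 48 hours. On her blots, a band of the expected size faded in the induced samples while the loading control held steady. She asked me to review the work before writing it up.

Her induction is appropriate, and the blot can be read in the usual way.

A generous dose becomes a concern when cells must recover after the inducer is removed. Carryover could then prolong RNAi and make an arrest seem less reversible than it is. For that purpose, one titrates doxycycline to the lowest fully arresting dose, beginning near 300 pg/ml, where it washes out adequately. Tetracycline takes about 2 ng/ml and may be more variable, though the evidence is limited.

Here, the drug remained until lysis. Nothing she measured depends on RNAi switching off, and strong, sustained depletion is just what an antibody check needs. She should keep 1 µg/ml tetracycline and finish as normal.

1. Confirm that each induced flask and its control came from the same starting culture, and that the controls had not overgrown by harvest. This keeps culture condition from confusing the comparison.
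2. Check that equal cell equivalents were loaded, using the harvest counts. Knockdown can slow growth, so equal culture volumes may contain different numbers of cells.
3. Use unsaturated exposures to measure the candidate band and the loading control, subtracting local background from each.
4. Divide the band signal by the loading signal in each lane. Then divide the induced value by its paired uninduced value to obtain the fraction remaining.
5. Inspect the whole lane. Additional bands that do not fade may be cross-reactions and should be shown in the figure.
6. Report the result for each independent pair, together with the inducer concentration and the 48-hour harvest time.

A band of the predicted size that consistently weakens on knockdown is good evidence that the antibody recognises the enzyme on blots. A faint remaining signal is unsurprising, because RNAi seldom removes all of a protein. She can go ahead with the write-up.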